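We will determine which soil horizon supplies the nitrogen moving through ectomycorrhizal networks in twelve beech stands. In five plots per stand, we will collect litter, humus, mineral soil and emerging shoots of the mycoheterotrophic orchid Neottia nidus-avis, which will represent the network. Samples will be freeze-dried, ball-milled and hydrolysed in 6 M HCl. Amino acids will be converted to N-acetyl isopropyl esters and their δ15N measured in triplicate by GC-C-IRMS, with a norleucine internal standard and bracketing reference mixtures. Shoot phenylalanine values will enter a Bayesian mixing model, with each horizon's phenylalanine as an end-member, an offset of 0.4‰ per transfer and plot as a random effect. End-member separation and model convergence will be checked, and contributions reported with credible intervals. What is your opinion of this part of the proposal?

The instrument will measure the isotope ratio of the single nitrogen atom in phenylalanine, so the interpretation depends on where that atom was attached. An offset of about 0.4‰ per transfer applies to animals, which cannot make phenylalanine and pass it along largely intact. Fungi and plants both make it through the shikimate pathway, taking its nitrogen from their general amino pool. Losing photosynthesis does not remove that ability from Neottia.

Shoot phenylalanine can therefore contain nitrogen originally absorbed as ammonium, nitrate or any organic compound, altered by fractionation in both fungus and orchid. Plants also deaminate phenylalanine to make phenolic compounds, which can enrich the remainder by roughly several parts per thousand or more. That is comparable to likely differences between horizons. Because soil generally becomes enriched with depth, metabolic enrichment could be read as a mineral soil contribution even if that horizon supplied nothing. Well-separated end-members and a converged model would not expose this, and the credible intervals could be narrow around the wrong answer.

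The analytical risks are much smaller. Phenylalanine survives acid hydrolysis well, the derivatisation adds no nitrogen, and the standards should reveal drift. Soil hydrolysates can give overlapping peaks, but even perfect separation would leave the biological problem untouched. Neottia also associates mainly with Sebacina fungi, so it samples only part of the network. Fitting a different offset would not rescue the design, since the same shoot values cannot determine both the offset and the source proportions.

This part should be revised in two ways. First, replace the natural-abundance phenylalanine model with 15N tracer applied to each horizon in separate plots, comparing uptake against unlabelled plots and allowing for each horizon's available nitrogen enrichment. Second, measure the label in ectomycorrhizal beech root tips as well as the orchid, so that conclusions extend beyond its particular partners. The transfer assumption is almost certainly unsuitable, and the risk of naming the wrong horizon is high.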